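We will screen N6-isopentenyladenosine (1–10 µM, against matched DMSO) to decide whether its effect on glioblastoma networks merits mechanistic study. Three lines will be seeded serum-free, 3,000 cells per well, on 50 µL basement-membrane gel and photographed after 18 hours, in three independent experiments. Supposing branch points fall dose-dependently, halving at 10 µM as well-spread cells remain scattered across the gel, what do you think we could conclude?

Networks on basement-membrane gel form within hours as cells attach, move and pull on the matrix, so fewer branch points could reflect either impaired assembly or too few healthy cells. Assuming a 96-well plate, 3,000 cells on about 0.32 cm² lie roughly 100 µm apart. That is fairly sparse, and substantial cell loss could break connections. However, dying or poorly attached cells round up, whereas these remain well spread across the gel. Killing on the scale needed to explain the result is therefore unlikely.

Growth arrest is another possibility, since this compound can inhibit proliferation. With a doubling time of roughly 30–40 hours, controls could increase by about 40–50 percent in 18 hours at best. Freshly plated, serum-free cells will grow much less, and much of the network forms before many have divided. A small difference in number might contribute, but it is unlikely to halve branching and leave the cells scattered.

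The drug supply also looks adequate. An assumed 100 µL at 10 µM contains 1 nmol, while the cells together occupy roughly 6 nL. Even accumulation of the compound or its phosphorylated form to 1 mM inside them would consume under 1 percent. Equilibration into 50 µL of drug-free gel would lower the concentration by about a third, which affects the quoted potency but preserves the dose trend.

The supported conclusion is that N6-isopentenyladenosine dose-dependently inhibits network assembly by these glioblastoma cells, halving branch points at a nominal 10 µM without evident gross toxicity, and that the effect merits mechanistic study. Motility, contractility and cell–cell adhesion are sensible starting points, with a live-cell count alongside. The screen does not yet identify a target or show that the cords are vessel-like channels, but neither is needed for this decision.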